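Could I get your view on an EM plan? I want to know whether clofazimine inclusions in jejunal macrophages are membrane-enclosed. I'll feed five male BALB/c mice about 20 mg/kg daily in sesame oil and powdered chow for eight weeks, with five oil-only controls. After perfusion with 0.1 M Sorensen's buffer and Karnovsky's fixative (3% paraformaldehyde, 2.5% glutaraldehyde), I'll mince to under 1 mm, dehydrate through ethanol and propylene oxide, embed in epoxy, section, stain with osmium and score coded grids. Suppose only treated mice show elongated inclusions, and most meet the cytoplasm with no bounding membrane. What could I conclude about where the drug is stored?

Could processing create membranes? That wouldn't explain missing ones, so I'm more concerned about loss. Your osmium comes after sectioning. Aldehydes barely fix lipids, so ethanol and propylene oxide will already have extracted much of the membrane, and probably the clofazimine, leaving cavities. Staining can't restore either. An enclosed inclusion could therefore look bare, and I'd expect mitochondrial and lysosomal membranes to be indistinct too. I'd post-fix in 1% osmium tetroxide before dehydration, then score only cells with crisp organelle membranes.

As planned, you could conclude that treatment produces elongated inclusions in these macrophages, but not whether the drug lies free in the cytoplasm or inside a membrane-bound compartment.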